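An immunologist finding few responding T cells in a lymph node would naturally assume that they had divided poorly. Yet mice lacking the enzyme iNOS, once irradiated and given new marrow, can fail to gather lymphocytes into the node at all, possibly because vessels dilate badly. A test of proliferation has disturbed recruitment.

A biochemist might similarly blame lost ATP hydrolysis for every failing of Orc4-R267A, a mutant of the yeast complex that recognises replication origins. In stringent assays, however, its DNA binding is weak as well. The mechanisms differ, but each manipulation disables an extra process on which the readout depends.

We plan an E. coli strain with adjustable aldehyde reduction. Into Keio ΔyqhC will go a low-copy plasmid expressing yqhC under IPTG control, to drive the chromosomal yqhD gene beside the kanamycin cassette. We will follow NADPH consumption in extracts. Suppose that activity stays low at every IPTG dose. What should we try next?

The design assumes that removing a controller leaves the thing controlled intact, yet a removal can take nearby machinery along. Here yqhD corresponds to recruitment or DNA binding: the Keio strain, JW5849, happens to lack its beginning. We might blame the plasmid and spend weeks on stronger promoters, when no amount of YqhC can restore a broken target. Milder conditions may make the yeast mutant usable, but missing DNA calls for a new strain.

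Map the interval between the construction primers' homology arms. Then return to the parent, since excising the cassette restores nothing, and delete only an internal part of yqhC, preserving yqhD and its control region. Sequence both junctions and repeat the titration, with the parent and a yqhD knockout as references.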